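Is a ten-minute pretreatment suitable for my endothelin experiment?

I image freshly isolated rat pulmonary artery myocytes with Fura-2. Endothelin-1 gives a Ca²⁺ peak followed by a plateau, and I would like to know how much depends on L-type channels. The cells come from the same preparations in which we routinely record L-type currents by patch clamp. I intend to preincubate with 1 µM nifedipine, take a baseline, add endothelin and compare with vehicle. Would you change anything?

Your design is suitable. Pretreatment becomes misleading in lung fibroblasts and some other non-excitable cells, where there is limited evidence that nifedipine can raise Ca²⁺ by itself. Those cells may have no functional L-type channels, yet an unseen rise before recording can shrink the agonist response and pass for block.

You have excitable smooth muscle cells whose L-type currents you already measure. The target is established, and nifedipine is a standard way to inhibit it, so go ahead as follows.

1. Prepare 1 µM nifedipine and a control solution with the same solvent concentration. Wrap the drug reservoir and tubing in foil.

2. Load all coverslips identically, and alternate drug and vehicle runs so that time since isolation affects both groups equally.

3. Preincubate for ten minutes in the dark, then record two minutes of baseline. Take brief 340/380 nm pairs about every five seconds, because ultraviolet light breaks down nifedipine.

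4. Apply endothelin with the drug or vehicle still present, and continue until the plateau is clear. Use a fresh coverslip for every run, since endothelin washes out poorly.

5. Subtract background at each wavelength and calculate the ratio R. For each cell, take ΔR = R − R₀, where R₀ is the baseline mean. Measure the peak and the average over a fixed plateau window.

6. Average the cells on each coverslip, and compare coverslips with their same-day controls. Repeat with preparations from several animals. For each phase, percentage inhibition is 100 × (1 − mean ΔR with drug / mean ΔR with vehicle).

A smaller plateau supports an L-type contribution to sustained entry. The peak may change less, because much of it usually comes from intracellular stores. If a substantial plateau survives, Ca²⁺ removal and add-back is a sensible way to start examining store-operated and TRP channels.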